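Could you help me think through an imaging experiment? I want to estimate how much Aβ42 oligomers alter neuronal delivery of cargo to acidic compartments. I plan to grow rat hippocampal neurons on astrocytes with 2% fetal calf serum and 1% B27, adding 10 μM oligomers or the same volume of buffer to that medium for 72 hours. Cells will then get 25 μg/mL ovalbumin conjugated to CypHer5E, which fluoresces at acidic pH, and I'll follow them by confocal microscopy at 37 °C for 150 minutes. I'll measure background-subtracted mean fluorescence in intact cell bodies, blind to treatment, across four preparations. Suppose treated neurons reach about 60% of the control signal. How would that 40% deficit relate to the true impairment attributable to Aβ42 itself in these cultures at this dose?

Because your control gets only buffer, I first wondered whether three days of extra protein could overload uptake regardless of its identity. However, 10 μM Aβ42, as monomer, is about 45 μg/mL. The serum and B27 together supply roughly 1–2 mg/mL of protein, largely albumin, so you are adding only a few percent to what both groups already see. Fluid-phase uptake also has no binding sites to saturate. For that increment to cut delivery by 40%, it would have to act through properties such as membrane binding or resistance to digestion, which are part of the Aβ effect you want. Albumin and astrocytes may lower the free oligomer concentration, but that too belongs to this dose in these cultures.

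Next, could normal amounts of cargo arrive but glow less because Aβ raises vesicle pH? CypHer5E has a pKa near 7.3, so it is roughly 99% protonated at pH 5, 95% at pH 6 and 86% at pH 6.5. Losing 40% that way would require compartments near pH 7, at which point they are no longer acidic. Moderate alkalinisation would account for only a few percentage points.

Finally, the reporter could run out or the signal could level off. At about 0.6 μM in a bath vastly larger than the volume the cells take in, ovalbumin will not be depleted. Your 150 minutes allows for the tens of minutes needed to reach late endosomes, and the time course will show any plateau, so you can compare rising slopes as well as endpoints.

I would take the 40% deficit as a fair estimate of the true impairment caused by your Aβ42 preparation, with no reason to expect a large bias either way. Report it as about 40% less cargo accumulation in acidic compartments of intact neuronal cell bodies after 72 hours at a nominal 10 μM, reflecting uptake and onward delivery together.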